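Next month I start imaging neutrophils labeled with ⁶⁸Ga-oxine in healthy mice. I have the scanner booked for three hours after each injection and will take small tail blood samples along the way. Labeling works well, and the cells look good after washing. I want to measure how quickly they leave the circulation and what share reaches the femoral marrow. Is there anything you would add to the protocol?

Gavage the mice with deferiprone, 26 mg/kg, 30 minutes before injecting the neutrophils. Gallium lost from dying cells otherwise lingers in blood and settles in bone, mimicking slow clearance and marrow homing. Controls can only flag that error, whereas the chelator sends much of the metal out of the body, apparently sparing label inside live cells. Dosing is three times daily until imaging ends, so one dose precedes your short session. Deferoxamine is the choice for ⁸⁹Zr. Evidence is still sparse, so check neutrophil label retention in deferiprone against buffer.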